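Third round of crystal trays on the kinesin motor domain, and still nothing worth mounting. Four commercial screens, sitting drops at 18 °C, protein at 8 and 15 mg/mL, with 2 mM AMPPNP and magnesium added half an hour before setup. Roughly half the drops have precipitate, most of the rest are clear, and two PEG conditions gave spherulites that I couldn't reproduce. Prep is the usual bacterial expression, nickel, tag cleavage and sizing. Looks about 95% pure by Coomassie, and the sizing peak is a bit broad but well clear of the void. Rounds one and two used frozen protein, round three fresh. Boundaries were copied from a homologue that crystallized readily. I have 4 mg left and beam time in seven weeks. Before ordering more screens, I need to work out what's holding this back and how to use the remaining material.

My best bet is the construct, since borrowed boundaries can leave floppy ends. Next is heterogeneity from aggregation or mixed nucleotide states, either of which could accompany that broad peak. I'd hold off on more screens.

Spend about 0.5 mg this week telling these apart. Digest with trypsin and chymotrypsin at 1:100 and 1:1,000 by weight, and get intact masses before and after. A stable, slightly smaller core suggests new boundaries. Run SEC-MALS or DLS for aggregation, and a thermal shift screen across pH, salt and nucleotide. If the sample is polydisperse, resize in the best buffer and keep only the peak centre.

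Start cloning now, choosing three or four truncations from an AlphaFold model, with and without the neck linker. Add ion exchange to those preps and aim for trays by week three.

I'd also switch to MgADP. Kinesins usually copurify with ADP, so half an hour with AMPPNP may leave a mixture. If you need the AMPPNP state, remove ADP with apyrase and confirm exchange by HPLC.

Repurify about 2.5 mg and rescreen at 10 mg/mL with 2 mM MgADP, using 100 to 200 nL of protein per drop at 4 and 18 °C. Seed with crushed spherulites if those drops survive. Keep the last milligram for optimization or, failing any hits, trays with 1:1,000 chymotrypsin.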